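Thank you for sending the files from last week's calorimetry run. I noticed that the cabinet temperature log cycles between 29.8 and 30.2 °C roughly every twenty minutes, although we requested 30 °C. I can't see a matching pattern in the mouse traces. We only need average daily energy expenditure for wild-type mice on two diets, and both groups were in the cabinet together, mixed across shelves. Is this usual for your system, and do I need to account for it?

A swing of 0.2 °C either side of the set point is normal for a temperature-controlled cabinet, and you don't need to account for it. A regular twenty-minute cycle is what you would expect from the controller switching on and off around 30 °C.

At that temperature, mice are at or near thermoneutrality, where such a small change has very little effect on energy expenditure, and the cages smooth it further. Each daily average covers about 72 cycles, and both diet groups experienced them together, so your comparison is unaffected.

You can go ahead with the daily averages as planned. For the methods, it is enough to say that the cabinet was maintained at 30 ± 0.2 °C, with both groups measured concurrently and distributed across shelves.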